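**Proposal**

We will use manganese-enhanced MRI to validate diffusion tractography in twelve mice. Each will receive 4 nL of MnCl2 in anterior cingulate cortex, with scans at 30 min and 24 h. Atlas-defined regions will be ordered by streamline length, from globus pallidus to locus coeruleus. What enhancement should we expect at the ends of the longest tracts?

**Review**

The validation rests on one delayed reading, and responses that clear or are compensated shrink during a delay. An aortic clip in pregnant rats nearly stops flow initially, yet deficits days later look mild, probably through compensation.

Here, clearance probably outpaces supply as the injection site empties. Expect understated locus coeruleus enhancement, which could lead you to reject a genuine tract.

Longer paths need not peak later. This brainstem target enhances by 6 h and declines by 24 h, whereas the nearer pallidum and substantia nigra keep rising, possibly via relays. Please add pre-injection and 6 h scans, confirm that the source fades, and assess each tract at both delayed times, relative to 30 min.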